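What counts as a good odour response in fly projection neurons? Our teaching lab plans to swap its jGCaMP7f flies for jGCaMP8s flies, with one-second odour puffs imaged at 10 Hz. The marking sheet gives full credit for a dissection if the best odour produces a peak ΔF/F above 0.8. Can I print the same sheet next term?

Record some well-dissected 8s flies first, using the class's odour puffs at 10 Hz, and base the mark on them. Peak size depends on the indicator in ways that single-spike specifications don't predict. In mouse visual cortex at 30 Hz, grating peaks are larger than 7f's with 8s but smaller with 8f, although both have larger single-spike responses. Treat the ratio for your neurons as unknown.

Measure each control's best-odour peak with the students' baseline and background settings, then print the lower end of that range as the full-credit threshold.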